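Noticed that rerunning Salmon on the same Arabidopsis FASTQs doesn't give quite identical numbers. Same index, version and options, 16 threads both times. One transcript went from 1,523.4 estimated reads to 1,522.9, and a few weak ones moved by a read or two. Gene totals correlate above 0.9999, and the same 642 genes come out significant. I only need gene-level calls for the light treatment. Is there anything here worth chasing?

No, that's normal Salmon behaviour. With multiple threads, reads are processed in a slightly different order each run, which nudges how ambiguous reads are divided among similar transcripts. Those differences mostly cancel when you sum to genes, as your identical 642 calls show.

Keep either run and carry on with the light comparison, using tximport to bring the counts into DESeq2 or edgeR if you aren't already. Archive the quant folders along with the Salmon version, command and annotation release, so you can regenerate your final tables from exactly the same numbers.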